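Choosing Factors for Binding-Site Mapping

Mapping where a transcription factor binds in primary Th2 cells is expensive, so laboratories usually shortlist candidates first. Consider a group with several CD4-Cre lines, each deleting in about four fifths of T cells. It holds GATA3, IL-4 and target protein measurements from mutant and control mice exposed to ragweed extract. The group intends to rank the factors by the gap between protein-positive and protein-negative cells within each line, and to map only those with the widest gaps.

Cells from one animal share a cytokine supply, and in a Th2 response they produce much of it themselves. Deleting an essential factor from most of them can therefore deprive the undeleted minority of IL-4. The gap closes, and an excellent candidate drops to the bottom of the ranking.

Before ranking, compare each line's undeleted cells with those of challenged control mice. The internal comparison remains useful where undeleted cells respond normally or clearly outperform deleted cells. Where both populations are depressed, classify the factor as unresolved.

Resolve such lines in irradiated CD45.1 hosts given equal parts CD45.1/CD45.2 wild-type and CD45.2 mutant marrow, which triples the competent fraction to about 60%. Challenge after eight weeks or more, and confirm a strong wild-type response, reducing the mutant share if necessary. Shortlist factors whose deleted cells show a paired deficit in GATA3+ IL-4+ frequency against the wild-type donor. Polarization in culture is no substitute, since added IL-4 may bypass the requirement.

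How often this masking occurs is not established, which is why each line needs its own check.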